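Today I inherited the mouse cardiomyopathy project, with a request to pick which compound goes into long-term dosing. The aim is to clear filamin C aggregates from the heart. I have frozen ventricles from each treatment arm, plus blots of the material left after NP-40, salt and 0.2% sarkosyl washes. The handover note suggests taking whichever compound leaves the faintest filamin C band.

What else would make that band fade? Filamin C normally grips actin, and such gentle washing leaves actin behind. I could end up rewarding a compound that dislodges functional filamin while aggregates accumulate.

I need harsher pellets before choosing. I'll take spare ventricle through Triton, sucrose, overnight salt with DNase, and 0.5% sarkosyl, tightening the washes if actin lingers and easing them if a known aggregate vanishes. Once both checks pass, I'll process every arm that way and judge the compounds by the filamin C remaining.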